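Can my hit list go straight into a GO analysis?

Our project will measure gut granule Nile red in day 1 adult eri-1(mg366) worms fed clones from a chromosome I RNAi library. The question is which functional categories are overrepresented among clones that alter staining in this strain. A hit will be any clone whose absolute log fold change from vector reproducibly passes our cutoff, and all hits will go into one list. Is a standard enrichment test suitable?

Lists like yours come from comparing each knockdown with vector in a strain that is especially responsive to RNAi. Extra work is needed when the direction of those changes is used to call genes positive or negative regulators, because some eri-1 effects run the other way in wild type. You are using absolute changes and asking only about eri-1, so a reversal in N2 would alter nothing on your list. Run the standard test, with the genes you actually scored as background and a multiple-testing correction, and report the categories as enriched in eri-1.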